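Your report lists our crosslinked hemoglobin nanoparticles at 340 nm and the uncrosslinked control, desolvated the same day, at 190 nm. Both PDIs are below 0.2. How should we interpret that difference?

If the crosslinker went in after desolvation, it has most likely joined some particles into small clusters, since at that stage it normally changes the size of individual particles only modestly. A PDI below 0.2 doesn't exclude this, because clusters can also give a single, fairly narrow peak.

There are four explanations to consider:

1. Particles became linked during the reaction or pelleting. Dilute the suspension twofold at the same ethanol content, add half as much crosslinker slowly, then quench and spin gently.
2. Crosslinker was present during desolvation. DTSSP can enlarge particles as they form, probably by making temporary protein contacts permanent, though other crosslinkers may differ. If yours went in early, compare a batch pelleted, redispersed in buffer and only then crosslinked.
3. The control partly dissolved. Uncrosslinked particles often come apart in water, so 190 nm may understate the starting size. Measure them in their original solvent mixture.
4. The measurement conditions differed. Ethanol and water mixtures can be over twice as viscous as water, so using water settings inflates the size. Check the dispersant settings for both samples.

The quickest test is to split one fresh batch, crosslink half, and measure both in the same solvent before crosslinking, afterwards and after washing. Growth during the reaction indicates bridging, while a jump after washing points to pelleting or swelling. A control that shrinks and loses count rate in water, beyond what dilution explains, is dissolving.

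If it remains unclear, TEM will distinguish clusters from larger single spheres. Meanwhile, treat 340 nm as the working size of your crosslinked material.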